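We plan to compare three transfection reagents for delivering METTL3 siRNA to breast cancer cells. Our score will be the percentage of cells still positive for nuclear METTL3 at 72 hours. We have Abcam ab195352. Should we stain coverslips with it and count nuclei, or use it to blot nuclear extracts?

Calling a cell negative from a stain calls for some thought, since a protein can be present with its antibody site covered. HIV-1 capsids in the nucleus, for example, stain faintly because a host protein coats them.

Something similar may explain why ab195352 shows little cytoplasmic METTL3 in fixed cells, although it finds that pool on blots. For a localization study you would want Proteintech 15073-1-AP, verified by fractionation and a tagged construct.

To mislead you, however, the unseen pool would have to enter your score. You are counting only nuclei, where this antibody works well and passes knockdown validation. A blot would average away the differences between cells that you need. Stain the coverslips with ab195352 and count as usual.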